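A hasty reader of a blood analyser's printout might decide that isolating white cells had enriched the monocytes. In fact, isolation makes neutrophils release myeloperoxidase, the enzyme by which the machine knows them, and the paler ones land in the wrong category.

Brain microglia can also slip out of their category. In mice that develop without the actin regulator Arp2/3, some lose much of the identifying protein CD11b, for reasons unknown. The two cases share a pattern, in which altered cells fail their usual identity test.

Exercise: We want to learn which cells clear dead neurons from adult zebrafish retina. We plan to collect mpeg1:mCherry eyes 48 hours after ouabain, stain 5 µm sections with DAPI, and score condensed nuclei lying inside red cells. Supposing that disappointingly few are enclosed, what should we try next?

Solution: Credit goes only to cells that keep a marker while reacting to damage, although reacting cells may not display it. Like the pale neutrophils and dim microglia, macrophages without mCherry would go unrecognised. Their meals would appear uneaten, or be credited to Müller glia.

Before seeking another phagocyte, change the label. Although mpeg1:mCherry marks essentially all leukocytes in controls, it misses many apparent macrophages at this stage, possibly through late or lowered expression. Stain overnight for L-plastin, a general leukocyte protein, and score debris within every positive cell, with or without mCherry. Count each cell by its intact nucleus, listing engulfed nuclei separately. Since neutrophils also carry L-plastin, stain neighbouring sections for Mpx, expecting very few, and use H&E to look for irregular, vacuolated cells containing debris.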